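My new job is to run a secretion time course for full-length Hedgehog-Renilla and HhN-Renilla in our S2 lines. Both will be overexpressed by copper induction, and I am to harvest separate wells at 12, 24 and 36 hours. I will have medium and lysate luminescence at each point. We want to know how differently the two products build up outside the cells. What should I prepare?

I need cholesterol concentrate before I start. Without it, cholesterol supply will limit self-cleavage of the full-length fusion, and its curve will partly reflect my medium. The concentrate boosts that fusion's cleavage and secretion but does not boost HhN secretion, so the shortage will not cancel out between lines.

I will make one batch of complete Schneider's induction medium containing 100 µM copper sulfate and 4 µL of 250× cholesterol concentrate per mL. Every well of both lines will get that batch and stay in it until harvest.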